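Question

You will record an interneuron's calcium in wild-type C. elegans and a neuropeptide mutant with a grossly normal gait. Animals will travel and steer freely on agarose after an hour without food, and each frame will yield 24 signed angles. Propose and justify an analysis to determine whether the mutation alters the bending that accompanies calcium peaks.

Model answer

The outcome has a single name but comprises distinguishable processes. If such processes respond in contrary directions, combining them pushes the estimate toward zero. For example, an antibiotic can move the spectra of individual susceptible bacteria opposite ways, leaving an average that resembles a resistant culture.

Here the opposition lies within each animal, between its rhythmic wave and its turns. If wild type exchanges one for the other at peaks and the mutant doesn't, both could show level totals, and the phenotype would be lost.

Since undulation and turning tend to vary inversely, I would quantify each. Signed averages and phase tests are no substitute, because amplitude can change without favouring a side or phase. I would calculate eigenworms (postural principal components) from pooled wild-type frames and apply that one set to both strains. Projection onto the first two reconstructs undulation, leaving turning as the residual. After excluding reversals and pauses, I would average each mode's summed absolute angles around peaks, initially over one to two seconds, and compare the per-animal changes between genotypes.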